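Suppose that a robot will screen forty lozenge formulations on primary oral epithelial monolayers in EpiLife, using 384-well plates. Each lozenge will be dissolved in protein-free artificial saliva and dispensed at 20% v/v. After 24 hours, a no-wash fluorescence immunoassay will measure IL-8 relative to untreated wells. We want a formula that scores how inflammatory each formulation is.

Only the treated wells contain saliva. At 5–20%, it raises these cells' IL-8 dose-dependently, up to roughly 15-fold, without lowering viability.

Call the extract reading E, matched blank saliva B, and untreated medium M. Then E/M = (E/B) × (B/M). An inactive lozenge has E = B, yet could score 15.

The score must therefore be E/B. Because a large B can still mask effects, prefer 3D EpiOral, which lacks a consistent rise. Titrate blanks for every readout, confirm that an inducer works in saliva, and select recipe, percentage and model together before screening.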